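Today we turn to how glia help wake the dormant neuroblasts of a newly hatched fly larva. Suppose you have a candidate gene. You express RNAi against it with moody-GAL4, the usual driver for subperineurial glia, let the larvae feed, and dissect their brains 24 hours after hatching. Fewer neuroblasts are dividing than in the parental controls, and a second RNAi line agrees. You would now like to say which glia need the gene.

Before you answer, count the cells your driver labels. In the brain at this age, moody-GAL4 reaches most subperineurial glia and also almost half of neuropil glia. Your phenotype could arise in either population or both. The second RNAi line cannot tell you which, because it went to the same cells. Those proportions rest on limited evidence, so measure your own.

Cross the driver to UAS-histone-RFP, keep the age, diet and temperature of your experiment, and stain for Repo. Image whole hemispheres, treating the nerve cord separately. With the RFP hidden, classify every glial nucleus by position and shape as surface, cortex or neuropil, and pick out the large, flat subperineurial nuclei at the surface. Now reveal the RFP. Coverage is the fraction of each subtype that is labeled. Specificity is the fraction of labeled nuclei that are subperineurial.

Your conclusion must name every substantially labeled population. To narrow it to subperineurial glia, spare the neuropil glia with a verified GAL80 line and show that the defect persists.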